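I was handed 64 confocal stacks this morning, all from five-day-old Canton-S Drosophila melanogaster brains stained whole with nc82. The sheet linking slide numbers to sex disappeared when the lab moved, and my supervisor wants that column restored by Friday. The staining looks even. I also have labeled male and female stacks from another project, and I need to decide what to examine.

My instinct is to measure DA1, but glomerular sizes overlap between sexes and would leave me with avoidable errors. The stronger signal is protocerebral. Taken together, the male-enlarged regions are around 40% bigger, which far exceeds the scatter among individuals. Registration was needed to discover them, but I can see them in the stacks as they are.

I will study some of the labeled brains at matching depths and reserve the rest. I will start by following the mushroom body peduncle to the ring around it, which is broader in males. Next I will judge the thickness of the arch above the central complex and the bulk of the lateral junction where arch meets ring. Then I will check for a larger pars intercerebralis region at the dorsal midline. DA1 and the medial gamma lobe tips get only a supporting vote.

This should put me near 100%, but the evidence is from one lab and says nothing about my own eye. I will have the reserved stacks coded and score them blind before touching the unknowns. I will also flag any brain with a torn dorsal surface.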